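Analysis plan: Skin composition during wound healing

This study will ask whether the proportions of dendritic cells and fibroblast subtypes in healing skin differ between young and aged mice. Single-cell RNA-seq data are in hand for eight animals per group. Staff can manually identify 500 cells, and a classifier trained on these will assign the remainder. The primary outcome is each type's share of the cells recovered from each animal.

Misclassifying scarce types could distort the age comparison, so training labels will go to the most uncertain cells. We will not target the 75th percentile of uncertainty as a precaution against doublets, because on cleaned data this typically yields less accurate classifiers than random labeling.

Doublets will instead be removed from each library beforehand. About 20 cells, chosen by cycling through expected types for the highest mean marker expression, will be labeled to initialize a random forest on 20 principal components. Each round, staff will label the ten cells whose predicted probabilities have the highest entropy, H = −Σ p log₂ p, and the forest will be retrained. Suspected artifacts will be excluded case by case. We will monitor label counts by type, since an unrepresented fibroblast subtype could be confidently absorbed into another.

The advantage is unverified under heavy contamination or inconsistent annotation. We will estimate its size on annotated skin data against 500 random labels, using held-out balanced accuracy across ten splits. Final proportions will be compared with the animal as the unit of replication.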